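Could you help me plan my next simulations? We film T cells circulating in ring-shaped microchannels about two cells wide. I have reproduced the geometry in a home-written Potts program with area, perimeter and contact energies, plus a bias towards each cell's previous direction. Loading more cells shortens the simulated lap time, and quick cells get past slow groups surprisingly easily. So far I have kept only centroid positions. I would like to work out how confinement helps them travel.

Find out first how those cells overtake. Your energies do not guarantee that a cell stays in one piece, so it may be seeping through the queue as fragments. Centroids would record that as a fast lap.

Export label images and watch overtaking events with individually coloured cells. Count the connected regions of each label, joining the channel ends if they wrap, and graph the broken fraction against loading.

Then make the essential comparison. Reject any pixel copy that would disconnect a cell, leave all parameters alone, and repeat every loading. Crowding may now lengthen laps. Confirm that a single cell still circulates realistically, adjust it if necessary, and cover a reasonable range of biases and contact energies. I cannot predict the size of the error in channels, but these paired runs will show it.

Also compare directional persistence with your films, measuring direction along the channel. Faster laps without longer persistence are a warning.

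Investigate confinement only if whole cells retain the advantage. If it leaves with the fragments, regard it as a simulation artefact.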